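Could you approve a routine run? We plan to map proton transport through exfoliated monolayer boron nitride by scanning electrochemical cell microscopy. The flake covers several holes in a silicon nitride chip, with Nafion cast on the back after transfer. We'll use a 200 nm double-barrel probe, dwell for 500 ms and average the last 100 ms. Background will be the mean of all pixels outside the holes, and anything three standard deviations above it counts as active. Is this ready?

The usual worry would be the charging transient on landing, but averaging only the end of each dwell takes care of that. I'm more interested in your defining a blank purely by what lies directly below it. A permeable film seldom touches its support everywhere, and a raised stretch that meets an opening can give anything crossing the film a way out. Part of the supposed blank then contains signal.

In your device, casting the Nafion can wrinkle the flake, and some wrinkles may run from the holes onto the solid nitride. Flat supported crystal sits at around 10 fA, so even a few conducting pixels could raise both your mean and your standard deviation. Your threshold would be too high, and weakly conducting areas would be scored as inactive.

Change the background rule before you run. A wrinkle connected to a polymer-backed hole can carry real proton current for micrometres over intact substrate, probably because water fills the space under it. This has rarely been documented, so check whether your flake does it.

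After casting, take height and adhesion maps by atomic force microscopy, looking for ridges a few nanometres high and tens of nanometres wide. Cover the adjacent holes too, since one outside your scan could feed a line inside it. Calculate the background only from flat supported areas clear of ridges and rims. Then overlay the current, report lines that trace back to a hole as their own class, and examine any unconnected activity for leaks or damage.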